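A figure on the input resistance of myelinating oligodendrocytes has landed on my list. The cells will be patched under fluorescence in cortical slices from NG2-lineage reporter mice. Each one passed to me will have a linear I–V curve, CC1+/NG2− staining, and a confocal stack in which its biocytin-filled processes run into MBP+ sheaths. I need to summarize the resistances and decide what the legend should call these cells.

The word to think about is "myelinating." It becomes unsafe when it rests on a linear curve and CC1 alone. In barrel cortex slices from at least one NG2-lineage GCaMP3 line, cells chosen by live fluorescence show both features and still lack myelin basic protein (MBP), even in three-month-old animals. With only that evidence, I would write "putative differentiating oligodendrocytes."

My cells come with more than that. Each stack connects the recorded cell, through its own filled processes, to MBP+ sheaths. That is a direct view of the stage, so I am not inferring anything from the curve or from the animal's age. Choosing a cell by its fluorescence takes nothing away from sheaths that can be traced to it, and I have no reason to request another reporter or more staining.

I'll calculate input resistance in the usual way, dividing a small voltage step by the steady-state change in current, and plot one point per cell. The legend will give the selection criteria and call them myelinating oligodendrocytes.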